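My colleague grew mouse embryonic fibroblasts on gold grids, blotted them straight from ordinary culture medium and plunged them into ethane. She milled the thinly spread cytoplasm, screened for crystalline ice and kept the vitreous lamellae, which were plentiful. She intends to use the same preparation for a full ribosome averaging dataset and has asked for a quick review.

Review: She can proceed. A clean ice check can hide lost contrast when cells receive more cryoprotectant than they need. That happens, for instance, when single 6/8-cell blastomeres get the whole-embryo 7.5% each of DMSO and ethylene glycol although 2.33% would suffice.

Her cells went onto the plunger in ordinary medium, so there is no added cryoprotectant to reduce. Screening the ice is the appropriate test of this freezing procedure. She should keep the preparation, continue rejecting any crystalline areas, and collect and average in the normal way.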